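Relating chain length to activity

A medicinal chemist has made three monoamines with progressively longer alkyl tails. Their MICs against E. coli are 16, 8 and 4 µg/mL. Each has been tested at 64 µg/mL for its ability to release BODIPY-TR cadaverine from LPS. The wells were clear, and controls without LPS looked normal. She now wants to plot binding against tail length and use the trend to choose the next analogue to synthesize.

The plot needs new measurements at lower doses. The single dose is four to sixteen times the MIC, and fluorescence from such compounds can decline from about twice the MIC. A good binder could therefore look poor and send the synthesis in the wrong direction.

Released probe probably gathers in mixed amphiphile–LPS micelles and quenches itself. The decline can begin in clear wells below the compound's own critical micelle concentration, and controls lacking LPS cannot exclude it.

Retest each analogue at one eighth, one quarter, one half and one times its MIC, since displacement can already be substantial at one quarter. Express the response as 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref is that mixture with 60 µg/mL colistin. Plot responses at a shared molar concentration where every curve is rising. Report declining points, but leave them out of fits.

This window rests on limited evidence and may move with lipophilicity. Check it first by titrating the longest analogue to four times its MIC with LPS present.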